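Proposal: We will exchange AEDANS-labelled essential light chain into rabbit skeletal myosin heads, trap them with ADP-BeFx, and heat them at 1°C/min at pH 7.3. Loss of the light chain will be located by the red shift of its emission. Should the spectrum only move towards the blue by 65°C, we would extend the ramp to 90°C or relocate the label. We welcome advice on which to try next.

Review: Both fallbacks assume that you know the signal of a state you haven't measured. Separating two proteins needn't put a probe into water, since it stays attached to one of them and may nestle against it more closely afterwards.

Here the carrier is the light chain, whose emission can move from about 491 nm when bound to 486 nm when free. You could therefore discard the very event you want and spend weeks making new mutants. A blue step around 50–53°C with this nucleotide analogue most likely reports release as the regulatory domain melts.

The spectral evidence is limited, so begin by scanning your own labelled chain, free and bound, without heating. Next, ramp each at the same rate, exciting at 365 nm and following I450/I535. The free chain should give no step. Finally, withdraw aliquots of the complex along the ramp, cool them, spin at 140,000 g for 20 minutes and run the supernatants on a gel. Light chain remaining after the heavy chain has pelleted supports release, though you should expect only about half to stay soluble.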